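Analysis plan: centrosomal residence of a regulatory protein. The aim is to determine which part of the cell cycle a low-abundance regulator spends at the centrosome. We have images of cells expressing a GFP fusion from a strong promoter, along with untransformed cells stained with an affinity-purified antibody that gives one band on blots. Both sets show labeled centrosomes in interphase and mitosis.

These images will not determine timing. Excess fusion protein can make a brief visit look permanent, and so can an antibody that also binds a similarly sized structural protein. Their agreement therefore validates neither.

We will tag the endogenous gene without adding a promoter, confirm normal growth and division, and film arrival and departure against a tubulin marker. Weak signal will be addressed with tandem mNeonGreen at unchanged expression. Unlabeled stages will be reported as "not detectable." Cross-reaction remains an unproven explanation, which we will test by staining depleted cells.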